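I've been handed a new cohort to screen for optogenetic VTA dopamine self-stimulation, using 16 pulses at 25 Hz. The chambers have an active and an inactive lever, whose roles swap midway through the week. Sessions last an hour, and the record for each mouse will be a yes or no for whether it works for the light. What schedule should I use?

The obvious worry is that dopamine merely makes mice restless, but restlessness wouldn't follow the active lever when it changes sides.

Rewarding every press would make this a lenient test, of the sort where middling and strong inputs give the same output. Trains of 4 to 16 pulses can yield similar rates, probably because pressing speed runs out. Anyone ranking them should pilot a lockout near 1 s, checking locally because labs' findings conflict.

But that compression misleads only when I need to distinguish degrees of reinforcement. A moderately reinforced mouse and a strongly reinforced one both belong under "yes", and a ceiling can't create a lever preference. I'll reward each active press, re-arm immediately, and pass the mice whose preference follows the swap.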